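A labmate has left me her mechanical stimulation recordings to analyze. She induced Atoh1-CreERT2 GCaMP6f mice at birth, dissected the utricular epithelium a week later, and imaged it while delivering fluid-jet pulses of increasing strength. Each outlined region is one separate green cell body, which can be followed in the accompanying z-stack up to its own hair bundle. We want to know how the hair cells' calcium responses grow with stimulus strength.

GCaMP reports calcium in whichever cell expresses it, so a trace is only as well identified as its source. This matters in adult palate and gums, where Atoh1-CreERT2 can label mostly non-Merkel cells that also respond to compression. If I were assigning green patches there to Merkel cells, I would need keratin 8 staining and would probably choose VGLUT3-Cre.

Here, every outline contains a single cell with its own hair bundle. That identifies it as a hair cell independently of the driver. Any supporting cells labeled elsewhere in the sheet are outside my measurements, so I can take these traces as hair cell responses and analyze them normally.

I will correct motion, throw out frames that lose focus, and subtract background. For each cell I will take F0 from the period before the pulse and find the peak of (F − F0)/F0, checking that the signal recovers before the next pulse. Then I will plot those peaks against jet strength and summarize the curves by animal.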